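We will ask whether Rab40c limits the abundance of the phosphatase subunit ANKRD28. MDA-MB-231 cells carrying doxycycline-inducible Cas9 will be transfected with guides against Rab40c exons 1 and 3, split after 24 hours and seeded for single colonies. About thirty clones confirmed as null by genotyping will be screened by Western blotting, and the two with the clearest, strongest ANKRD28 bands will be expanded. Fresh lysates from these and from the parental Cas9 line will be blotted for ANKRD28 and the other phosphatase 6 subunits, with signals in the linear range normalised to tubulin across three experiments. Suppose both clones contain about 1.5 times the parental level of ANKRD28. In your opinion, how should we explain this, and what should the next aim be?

Following ANKRD28 from cell to number, the first filter is cloning, where each colony inherits its own expression level and any off-target edits. A shared off-target effect is unlikely, but ordinary clonal variation is expected. Later, some protein could stay in the lysis pellet or fail to transfer, though those losses should be similar across lines, and linear detection protects the ratio.

The decisive loss lies between these steps, when you discard the twenty-eight clones with weaker bands. The top two of thirty average roughly 1.8 standard deviations above the mean, so heritable variation of about 25%, plausible in MDA-MB-231, could give nearly 1.5-fold with no Rab40c effect. Fresh lysates remove blot noise but preserve that selection. Other phosphatase 6 subunits could rise alongside ANKRD28 through mutual stabilisation, so they are not independent confirmation.

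I would explain the result as what picking high-ANKRD28 clones could produce by itself, leaving Rab40c's role unresolved. The next aim should be to establish that dependence before studying degradation. Quantify all thirty nulls against similarly derived control clones, or compare early knockout and control pools. Then re-express Rab40c near endogenous levels and ask whether ANKRD28 falls relative to empty vector.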